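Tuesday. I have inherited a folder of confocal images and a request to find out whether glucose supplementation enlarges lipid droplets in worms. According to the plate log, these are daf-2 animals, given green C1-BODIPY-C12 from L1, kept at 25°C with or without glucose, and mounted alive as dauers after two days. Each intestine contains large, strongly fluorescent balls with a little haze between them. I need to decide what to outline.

My first impulse is to dismiss the balls as gut granules and hunt for droplets in the haze. But I learned that habit on L4s. Two days at 25°C makes these day 0 daf-2 dauers, where the strong signal comes mostly from droplets. I would be skipping the very things I was asked to size. Fat stockpiling before dauer might explain the switch, though that is untested.

I'll outline the balls provisionally. The evidence behind this reading is thin, so I want a control of my own. I'll request daf-2; glo-4, which has no gut granules, and run it beside the parent strain on both diets, copying the logged dye dose, harvest time and laser settings.

An unchanged pattern would mean that granules add little and my outlines can stand. Losing the balls would point to granules, and I would redo the job with a fixed stain.

I'll fix some siblings for BODIPY staining anyway, since any glucose effect on droplets should appear there as well. My conclusion will cover day 0 only, and older dauers would need checking afresh.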